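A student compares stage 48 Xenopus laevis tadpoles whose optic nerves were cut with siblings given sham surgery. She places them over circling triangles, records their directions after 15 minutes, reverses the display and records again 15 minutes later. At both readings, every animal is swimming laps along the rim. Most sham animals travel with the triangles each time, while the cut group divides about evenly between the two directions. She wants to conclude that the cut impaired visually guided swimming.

A tadpole's direction can be scored only while it swims, so the observed following fraction equals the fraction scorable multiplied by the fraction of those that follow.

**Question 1. When can a low score give a false impression of blindness?**

This happens when many animals stay still, as recently fed tadpoles often do. Their inactivity lowers the score whatever they can see. That is why experience favors about 24 hours without food before a pattern test, even though avoidance training requires fed animals.

**Question 2. Could that explain this student's result?**

It could not, because every animal was swimming laps at both readings. The fraction scorable is one in each group, so the whole difference lies in which way the animals went. An even split is what random circling would produce.

**Question 3. What should she do next?**

She should average the two readings for each dish, compare the groups as usual and report impaired following. The sham animals show that the stimulus works. Repeating the test with a different feeding schedule is unnecessary.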